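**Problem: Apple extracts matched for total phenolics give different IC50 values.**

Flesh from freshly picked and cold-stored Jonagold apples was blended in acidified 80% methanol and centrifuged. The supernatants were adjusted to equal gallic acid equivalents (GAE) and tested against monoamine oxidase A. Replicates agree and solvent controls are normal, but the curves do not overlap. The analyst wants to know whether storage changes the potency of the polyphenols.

**Possible cause:** Matching GAE does not match protein. Stable thaumatin-like protein can persist through this extraction, and the protein fraction is itself inhibitory.

**Remedy:**

1. Load the equivalent of 20–35 mg of flesh on reducing 15% SDS-PAGE beside a sample-buffer lane. A Coomassie band around 33 kDa suggests this protein, although identification takes mass spectrometry. Bradford alone is unreliable because phenolics interfere.
2. Above all, separate the protein before comparing polyphenols. Apply 1 mL to a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Expect protein around 0.6 column volumes.
3. Collect phenolics beyond 1.3 volumes. Release the remainder with 1 mL of 1 M NaOH and neutralise it immediately.
4. Confirm that these pools have no band, and measure their GAE again.
5. Assay the crude extracts and all fractions against matching buffers. Judge storage effects from the polyphenol pools, and express protein potency in protein units.

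**Limits:** Support comes from one cultivar in vitro, so check both batches. Bound phenolics may contribute to the protein fraction's activity.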